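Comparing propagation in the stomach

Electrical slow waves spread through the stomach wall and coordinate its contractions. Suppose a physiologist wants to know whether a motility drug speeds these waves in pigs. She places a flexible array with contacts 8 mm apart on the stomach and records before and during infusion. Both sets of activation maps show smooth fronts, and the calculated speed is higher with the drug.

Smooth maps can conceal irregular conduction. Sparse contacts average arrival-time gradients of different orientations, straightening fronts and inflating speed. A drug that disorganizes waves may thus appear to accelerate them while actually slowing them.

Record both states with a much denser array. Downsample stepwise to 8 mm, redetect arrival times T at each step, and plot speed, 1/|∇T|, against spacing. Accept a ranking that persists toward finer sampling, and describe crossing curves as scale-dependent. Without dense recordings, report apparent speed at 8 mm and name unresolved complexity as an alternative explanation.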